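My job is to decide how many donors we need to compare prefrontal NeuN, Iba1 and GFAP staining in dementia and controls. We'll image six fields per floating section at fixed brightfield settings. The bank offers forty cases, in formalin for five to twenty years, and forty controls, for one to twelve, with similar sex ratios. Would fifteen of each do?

Before calculating power, I notice that we're equating binding with amount in groups processed for different lengths of time. Obstructed sites read low, and replication only makes that error more precise. Mouse TMC1 comes to mind: it reaches the cell surface but labels poorly there, probably because its reactive lysines are inaccessible.

Our cases probably have more NeuN hidden by crosslinks. Long fixation tends to lower NeuN, Iba1 and Nissl, and GFAP can rise, which masking wouldn't predict. Storage alone could resemble neuronal loss with gliosis.

So I can't endorse fifteen until we have an antibody proven on old blocks, regardless of clonality. Abcam's rabbit monoclonal ab177487 is fine at one year but can fail from five, which covers every case. Mouse monoclonal ab104224 can work through twenty. Since labs report inconsistent results, I'll verify it at 1:5,000 on both fixation extremes. Then I'll pair donors by fixation years, average fields within donors, and calculate sample size from a few pilot pairs.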